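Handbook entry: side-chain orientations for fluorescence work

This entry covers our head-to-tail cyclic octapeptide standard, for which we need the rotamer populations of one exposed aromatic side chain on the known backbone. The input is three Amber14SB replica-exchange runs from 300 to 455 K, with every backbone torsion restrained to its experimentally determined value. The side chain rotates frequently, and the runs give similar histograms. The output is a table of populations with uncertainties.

1. Confirm what had to be sampled. When a ring's fold is being predicted, matching repeats can conceal a shared trap, because adjacent ψ angles may have to flip in concert. Here the backbone is held at its measured geometry, so no such flip is needed. Ordinary replicate analysis applies, without extra heating or a mixture of protocols.

2. Remove the initial 10% of each run and use only the 300 K frames. Early frames reflect the starting coordinates, and hotter frames have different populations.

3. Assign each frame to a rotamer by χ1 and χ2, placing boundaries at the histogram minima. Use the same boundaries throughout so that the runs are comparable.

4. Divide each rotamer's count by the number of retained frames in that run. Treat the run as the independent unit, because successive frames are correlated.

5. Tabulate the mean of the three fractions and its standard error, s/√3, where s is their standard deviation. State the force field and restraints, because the populations are conditional on both.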